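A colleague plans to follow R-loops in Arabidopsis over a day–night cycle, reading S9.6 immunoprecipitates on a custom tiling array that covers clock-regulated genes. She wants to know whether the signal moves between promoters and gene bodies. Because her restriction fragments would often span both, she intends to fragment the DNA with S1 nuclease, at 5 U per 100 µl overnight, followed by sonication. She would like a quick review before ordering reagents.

**Review:** Order mung bean nuclease instead. With strand-specific sequencing as the readout, it preserves the restriction-based Arabidopsis R-loop pattern and, combined with sonication, greatly reduces restriction-site bias. S1 at your proposed dose reproduces that pattern much less well and enriches known peaks more weakly. An array is a different readout, so treat the sequencing conditions as your starting point: 5 U per 100 µl overnight at 37 °C, phenol-chloroform extraction, then sonication to about 250 bp. Confirm on a pilot sample that known loci give RNase H-sensitive signal, then run the time course.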